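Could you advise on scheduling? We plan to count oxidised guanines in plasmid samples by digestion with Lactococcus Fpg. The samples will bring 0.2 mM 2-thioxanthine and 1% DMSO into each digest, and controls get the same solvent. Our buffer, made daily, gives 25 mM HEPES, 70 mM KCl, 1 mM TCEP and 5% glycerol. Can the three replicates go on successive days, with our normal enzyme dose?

Most people would ask about DMSO affecting the enzyme, but yours is low and matched in the controls.

More interesting is that a reactive additive travels with the sample to your reporting enzyme. Additives can change in storage into something that damages the reporter. In DMSO, 2-thioxanthine can form a disulfide that oxidises Fpg's zinc finger, which would make you undercount lesions. Merely having a reductant present wouldn't reassure me, since equimolar thiols at best halve the rate of zinc loss at 10 mM compound.

However, the disulfide has to survive in the digest. Your buffer supplies 1 mM TCEP against 0.2 mM compound, and that fivefold excess, at that concentration, prevents the inhibition. Making it daily gives every replicate the same protection. Run them on successive days, with your normal dose of Fpg and the buffer as written.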